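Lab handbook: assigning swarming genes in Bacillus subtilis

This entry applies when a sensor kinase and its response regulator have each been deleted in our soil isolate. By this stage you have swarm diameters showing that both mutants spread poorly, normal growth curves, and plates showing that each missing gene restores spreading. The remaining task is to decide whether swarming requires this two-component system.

1. Delete both genes together, unmarked and in frame. Each single mutant keeps a partnerless protein that might itself hinder swarming. Complementation cannot exclude this, because it restores function and partnership simultaneously.
2. Assay the double beside both singles and the wild type, so that conditions match.
3. Write "required" only if the double is defective and restoring both genes rescues it. If its confidence interval excludes a meaningful defect, write "dispensable under these conditions".

How often singles mislead is unknown, so check each pair.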